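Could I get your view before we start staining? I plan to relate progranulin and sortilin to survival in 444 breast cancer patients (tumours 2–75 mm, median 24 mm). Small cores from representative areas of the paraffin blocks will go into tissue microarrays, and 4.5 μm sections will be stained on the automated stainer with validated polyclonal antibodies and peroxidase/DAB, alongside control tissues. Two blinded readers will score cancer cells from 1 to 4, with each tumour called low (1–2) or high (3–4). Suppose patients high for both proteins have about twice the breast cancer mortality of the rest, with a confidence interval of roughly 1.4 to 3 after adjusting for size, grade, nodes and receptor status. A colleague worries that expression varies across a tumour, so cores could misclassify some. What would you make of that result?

Consider what the two proteins experience before scoring. In the living tumour, progranulin is secreted, bound by sortilin and carried to lysosomes. Once the blood supply is cut, energy-dependent trafficking slows, and the proteins wait minutes to hours for formalin. The centre of a 75 mm tumour could wait much longer than a 2 mm lesion, allowing some degradation. However, specimens are normally sliced, cores come from representative preserved tissue, and size is adjusted for. Any residual loss would tend to make large, dangerous tumours look low, which works against the observed association.

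Each cell is also fixed with the expression its neighbourhood induced, so a core may capture an unusually rich or poor patch. Some tumours will therefore be misclassified, particularly near the boundary between scores 2 and 3. Cores are chosen without seeing these stains, and readers are blinded, so the errors should be largely unrelated to outcome. Such mixing generally pulls the hazard ratio towards 1. To manufacture a doubling, sampling would have to favour doubly positive patches specifically in patients who later died, beyond anything captured by size, grade, nodes and receptors. Nothing described makes that likely.

The result should be read as a real association between high expression of both proteins and roughly doubled breast cancer mortality, independent of the adjusted factors. The colleague's concern more likely means a modest underestimate than a false finding, and staining can proceed as planned. The result supports prognostic value in this cohort, without establishing that the proteins cause the deaths.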